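N-terminal peptide antisera can miss acylated proteins

When you blot a myristoylated protein with an antiserum against an unmodified N-terminal peptide, it is unsafe to read a missing band as absent or cleaved protein. Such a serum can detect the unacylated form and miss the intact, acylated one. This can happen even though the serum is polyclonal, the gel is denaturing and the myristoylated glycine, Gly2, lies outside the immunogen.

Measure total protein with an antibody to a distant tag, which reveals the forms the serum misses. Express wild-type and nonmyristoylatable G2A versions with a C-terminal YFP. Lyse in RIPA with 5 mM EDTA and protease inhibitors, run SDS-PAGE, transfer to nitrocellulose and block with 5% milk. Probe with rabbit anti-GFP, strip, and reprobe with the peptide serum, using 1:5,000 and 1:250, respectively, as starting dilutions.

Confirm acylation independently. One workable way in cultured human cells is to label overnight with 250 μCi of tritiated myristic or palmitic acid (30 Ci/mmol) in medium with 0.5% serum. Immunoprecipitate through the tag, then run SDS-PAGE and fluorography, using non-reducing sample buffer for palmitate. Include single and combined mutants of nearby cysteines, because removing one palmitoylation site can leave another labeled.

The loss of recognition comes from Gly2-dependent acylation. Myristate is attached through an amide bond that survives SDS-PAGE. Nearby palmitoylation often depends on it, in which case G2A removes both lipids. The block may therefore come from myristate itself or involve palmitate on cysteines within the immunogen sequence. The tag measures total protein either way, but the serum signal should not be read as a specific report of myristoylation.

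To check your own serum, compare its signal relative to the tag for wild type and G2A. A clearly lower ratio for wild type means the serum undercounts that protein.

This behavior is established for one rabbit serum, against residues 3–22 of Plasmodium falciparum calpain, on short N-terminal fragments fused to YFP, from both parasites and human 293T cells. Other sera, the endogenous full-length protein and other myristoylated proteins, especially those without nearby palmitoylation, are untested, so treat them as at risk without assuming that detection will fail.

By default, measure a potentially myristoylated protein through a distant tag, and run the N-terminal serum alongside it on wild-type and G2A samples.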